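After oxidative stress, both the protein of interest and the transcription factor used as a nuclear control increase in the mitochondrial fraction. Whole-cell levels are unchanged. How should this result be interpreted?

You can't yet conclude that your protein moves to mitochondria. The likeliest explanation is more nuclear material in that fraction after stress, but a transcription factor alone can't establish that, because several, including p53, STAT3, c-Jun and JunD, have mitochondrial pools in some cells. Unchanged whole-cell levels argue against increased abundance but fit all of these possibilities:

- Stress may have increased nuclear carryover, since damaged or dying cells shed chromatin and nuclear fragments that pellet with mitochondria. Histone H3 or lamin B1 would rise too. Use a lower dose or earlier time point, wash off floating cells, homogenize more gently and add a second 800 × g spin.
- Both proteins may really relocate. H3 and lamin B1 would stay low and unchanged, and the transcription factor would simply be an unsuitable control.
- Oxidized proteins may aggregate or stick to mitochondria, which can also leave those markers unchanged. Aggregates tend to remain pelletable after 1% Triton X-100, while loosely bound proteins often come off with a salt wash.

The quickest test is to reprobe your existing samples for H3 and lamin B1, plus a cytosolic marker such as LDH and a mitochondrial one such as SDHA. Normalize to the mitochondrial marker, since stress can change recovery, and avoid cytochrome c for this because it can be released. Cleaved PARP in the whole-cell lysate will show whether apoptosis is involved.

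If the fractions look clean by these markers, accept them even if the transcription factor band remains. Repeat with an early time course and three independent preparations, running nuclear, cytosolic and mitochondrial fractions together. Don't require a visible fall in the source fraction, as a small transferred pool may barely change it. Then treat fresh mitochondria with proteinase K, with and without detergent, using TOM20 and HSP60 as controls to separate surface binding from import.

If H3 or lamin B1 contamination persists, switch to Percoll purification or mitochondrial immunocapture. Either way, imaging intact cells with a validated antibody is the best independent check, because it avoids redistribution during lysis.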